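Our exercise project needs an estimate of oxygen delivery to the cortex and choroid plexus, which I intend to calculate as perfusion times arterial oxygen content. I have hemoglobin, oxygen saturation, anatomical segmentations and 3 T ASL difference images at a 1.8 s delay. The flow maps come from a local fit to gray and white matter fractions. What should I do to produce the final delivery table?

Labeled water persists in cerebrospinal fluid (CSF) even at your delay, and your fit assigns it mostly to gray matter. Delivery would inherit that excess, roughly 10% in cortex and 30% in plexus, perhaps less with one delay.

Refit by least squares in 5×5 windows, using gray, white and CSF fractions as three predictors and counting plexus as gray. Convert the gray coefficient to flow, then multiply by oxygen content. The CSF coefficient includes arterial signal, so it cannot quantify exchange. Tabulate both versions, since only simulations confirm improved accuracy.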